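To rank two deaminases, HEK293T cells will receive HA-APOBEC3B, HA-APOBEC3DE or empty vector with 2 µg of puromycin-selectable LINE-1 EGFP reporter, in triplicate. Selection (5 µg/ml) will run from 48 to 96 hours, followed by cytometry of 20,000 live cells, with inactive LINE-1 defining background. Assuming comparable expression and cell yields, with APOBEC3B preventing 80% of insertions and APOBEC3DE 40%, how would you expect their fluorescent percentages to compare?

The reporter produces EGFP only after splicing, reverse transcription and integration, while puromycin enriches for cells carrying the plasmid. The fluorescent percentage therefore tracks insertions among surviving transfected cells. Deaminase toxicity could lower it by preferentially killing the most heavily transfected cells, but losses large enough to create a severalfold difference should reduce the yield after selection. Yields here are comparable and only live cells are scored, so toxicity is an unlikely explanation.

After background subtraction, APOBEC3B should give about 20% of the empty-vector percentage and APOBEC3DE about 60%, a threefold difference. If the control gave 5%, for example, they would give roughly 1% and 3%, correctly ranking APOBEC3B as the stronger inhibitor.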